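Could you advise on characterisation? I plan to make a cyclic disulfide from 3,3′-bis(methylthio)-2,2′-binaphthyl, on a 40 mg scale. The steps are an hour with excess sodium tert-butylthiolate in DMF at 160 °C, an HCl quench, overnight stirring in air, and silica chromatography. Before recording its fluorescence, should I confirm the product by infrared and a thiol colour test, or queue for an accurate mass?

Your route assumes that a severe treatment touches only the bonds you want broken. Such treatments often reach other groups, giving relatives that pass any test aimed solely at the intended change. Restoring copper and zinc to the enzyme SOD1, for instance, can also oxidize its cysteines, while metal content and activity look perfect. That damage may explain a resistance to aggregation that gets credited to the metals.

Your thiol tests have a similar blind spot. Under your conditions, a 2,2′-bis(methylthio)biphenyl can shed one sulfur and become mainly the dibenzothiophene. The scope is unknown, so for your binaphthyl this is only a suspicion, but its sulfurs flank the biaryl bond in the same way. A fused thiophene would test free of SH, and you would report its fluorescence as the disulfide's.

Queue for the mass, request soft ionization, and settle the sulfur count before the oxidation state. From starting mass M, look for M − 62.019 (fused thiophene), M − 30.047 (disulfide) and M − 28.031 (dithiol). Add sulfur analysis if fragmentation could explain the lightest ion. While waiting, inspect the NMR singlet from positions 1 and 1′. Closure would make these bay protons, which should move well downfield.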